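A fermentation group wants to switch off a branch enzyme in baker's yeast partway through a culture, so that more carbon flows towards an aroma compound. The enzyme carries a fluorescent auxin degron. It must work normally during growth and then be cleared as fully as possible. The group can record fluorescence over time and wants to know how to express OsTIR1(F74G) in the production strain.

Let the enzyme be made at rate s, cleared by growth and normal turnover at rate constant m, and degraded through the receptor at rate constant k. Its level approaches s/(m + k).

Raising k requires receptor that holds enzyme and ubiquitin ligase simultaneously. Once receptor is plentiful, more cannot help, and an excess could bind the two partners separately and lower k. That mechanism is unproven, but the practical rule stands: ADH1 supplies enough, whereas TDH3 can leave more target. Because k is not quite zero without auxin, surplus receptor can also erode the starting pool.

Therefore begin with ADH1. Measured fluorescence F is enzyme signal plus untagged background B. With N from tagged cells lacking receptor, premature loss is 1 − (F(0) − B)/(N − B). After adding 0.5 µM adamantyl-auxin, follow the surviving share, (F(t) − B)/(F(0) − B), for two hours.

Roughly 90% removal in 30 minutes is achievable, though a very large s prevents it. Fermenter conditions may shift the optimum, so compare ADH1 with the weaker RNR1 there.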